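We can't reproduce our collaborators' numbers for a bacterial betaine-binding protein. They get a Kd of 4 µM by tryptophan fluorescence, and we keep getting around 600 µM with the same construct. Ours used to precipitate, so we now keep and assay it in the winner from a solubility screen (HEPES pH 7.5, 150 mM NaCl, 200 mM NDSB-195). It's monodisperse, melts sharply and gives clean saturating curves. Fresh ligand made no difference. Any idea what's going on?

The NDSB-195 is almost certainly competing with your ligand. It's a sulfobetaine, with a quaternary ammonium group much like the one these proteins recognise in their aromatic cage, and at 200 mM even weak binding would occupy nearly every site. That may also be why it won the solubility screen, since a bound ligand often stabilises a protein.

The numbers fit comfortably. For simple competition, the apparent Kd is the true Kd multiplied by (1 + [competitor]/Ki), so your 150-fold shift needs an NDSB Ki of only about 1.3 mM. You'd still see monodisperse protein, a sharp melt and clean saturation, and fresh betaine would change nothing.

The quickest test is to dilute your stock into NDSB-free buffer and repeat the titration with final NDSB concentrations of 2, 20 and 200 mM. If this is right, you should get apparent Kd values of roughly 10, 65 and 600 µM. Plotted against NDSB concentration, they should form a straight line with an intercept near your collaborators' 4 µM. Even a hundredfold dilution leaves enough to matter, so include the carryover in your calculation.

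For the definitive measurement, desalt or dialyse thoroughly into HEPES and NaCl and titrate at about 0.2 to 0.5 µM protein, where precipitation is much less likely. If the concentrated stock needs help, try 5 to 10% glycerol, 300 mM NaCl or a pH further from the pI, or simply freeze it more dilute in small aliquots. Avoid other NDSBs, sulfobetaine detergents, choline, TMAO and proline, which could occupy the same pocket. If the protein won't tolerate losing NDSB, report the extrapolated Kd and explain how you obtained it.

Should the Kd stay high without NDSB, swap protein samples with your collaborators and use their exact buffer and temperature, which will separate a prep difference from an assay difference. Any other affinities or melting temperatures measured in the current buffer are worth repeating too.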